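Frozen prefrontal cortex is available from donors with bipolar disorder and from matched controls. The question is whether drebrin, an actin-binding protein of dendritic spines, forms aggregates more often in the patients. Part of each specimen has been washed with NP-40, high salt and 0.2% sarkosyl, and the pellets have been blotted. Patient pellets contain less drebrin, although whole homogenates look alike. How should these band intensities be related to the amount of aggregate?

Begin with what sediments. Let F be functional, actin-bound drebrin and A be aggregated drebrin. If a preparation retains fractions f and a of these pools, its signal is proportional to

P = fF + aA.

With similar retention in both groups, the difference between them is

ΔP = fΔF + aΔA.

Mild washes leave actin behind, so fF may dwarf aA. A modest fall in F can then make ΔP negative even if A rises severalfold. To follow A, we need f near zero while a stays appreciable. Recovering a known aggregate checks only the second condition. Removing actin is our evidence for the first.

We therefore wash harder, at 0–4 °C in 50 mM HEPES, pH 7.5, always keeping the pellet.

1. Lyse a 10% homogenate in 0.5% Triton X-100, spin at 20,000 × g for 20 minutes, resuspend and repeat.
2. Wash twice in 1.6 M sucrose with 0.5% Triton. These and subsequent spins take 45 minutes at 130,000 × g.
3. Incubate for 16 hours in 1 M NaCl, 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride. Spin and wash without DNase.
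4. Wash twice in 0.5% sarkosyl, then dissolve in 8 M urea with 1% SDS.

Test both conditions on pilot cortex first. Detectable actin calls for stronger washes, whereas disappearance of the known aggregate calls for gentler ones. Some real aggregate may be lost regardless.

Next, blot each donor's homogenate and both pellets. Compare stringent signals or, if they are faint, the proportions scored positive blind.

Finally, conversion of F into A predicts unchanged totals and weaker mild bands in positive donors. Test this, ideally within each diagnosis too. Agreement supports conversion without proving it. The evidence for such a reversal is limited and actin's role is inferred, so these comparisons must establish whether drebrin behaves this way.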